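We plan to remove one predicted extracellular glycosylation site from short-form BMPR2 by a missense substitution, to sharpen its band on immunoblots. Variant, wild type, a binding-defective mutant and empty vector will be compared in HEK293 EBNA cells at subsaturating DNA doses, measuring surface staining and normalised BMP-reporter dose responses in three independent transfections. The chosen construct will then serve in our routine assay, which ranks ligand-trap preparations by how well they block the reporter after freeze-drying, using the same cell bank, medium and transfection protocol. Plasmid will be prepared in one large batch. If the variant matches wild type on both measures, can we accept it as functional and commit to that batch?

The variant needs to reach the cell surface and support BMP signalling under the conditions used to rank the traps. Removing one glycan takes away only a few kilodaltons, but the substitution could impair folding, trafficking or ligand binding. Surface staining tests delivery, and a full dose response tests sensitivity and maximal output. Heavy overexpression could conceal a severalfold defect, which the subsaturating DNA doses guard against.

HEK293 cells have their own type II receptors, so a reporter response alone would not prove that the construct works. Empty vector measures that background, however, and the binding-defective mutant shows whether the added response depends on ligand binding. A match to wild type, read against those controls, therefore reflects the introduced receptor. The short form lacks the long cytoplasmic tail, but so does its comparator, and no claim about tail functions is needed.

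Three transfections might miss a modest shift in sensitivity, perhaps 20 to 30%. The traps act by reducing free ligand in the medium, and every preparation will be read through the same receptor. Such a shift could move the apparent inhibitory concentrations slightly, but a preparation leaving more ligand free would still give more signal, preserving the order. Freeze-drying acts on the traps and places no new demand on the receptor.

A glycan could matter more in another cell type or under different culture conditions, but the routine assay uses the same bank, medium and transfection protocol as the comparison. Preparing more plasmid does not alter the encoded protein, and mutations arising during ordinary propagation should affect far too few copies to matter. A single batch also removes one source of variation between runs.

If the variant matches wild type on both measures, the remaining risk to the ranking is small. It can be accepted as functional for this assay, and the large batch prepared as usual.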